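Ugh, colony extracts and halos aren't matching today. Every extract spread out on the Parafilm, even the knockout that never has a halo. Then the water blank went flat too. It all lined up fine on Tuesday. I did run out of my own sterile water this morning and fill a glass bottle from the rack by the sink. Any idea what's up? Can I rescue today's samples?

It's very likely detergent left in that bottle from the rack. If you used that water for both the extracts and the blank, it would flatten everything, knockout included.

To check, put drops of the bottle water, water straight from the source in a new plastic tube, and someone else's trusted water on fresh Parafilm. If only the bottle water spreads, swap the bottle. If the source water spreads too, use another supply. If all three bead, suspect the earlier Parafilm or tubes, and if none do, try a different roll and fresh tips.

Today's extracts can't be rescued if they contain detergent, because you can't easily remove it or reliably subtract its effect. You can probably still get today's result, though. Pick remaining growth from unsprayed plates into good water in new tubes, and check that the blank and knockout bead before doing the rest. Washing the suspended cells won't help much, since you'd also lose their surfactant. If there's no growth left, restreak now and repeat at the usual colony age.

Your halo results should stand, provided that water never touched the plates. Remake anything else you prepared from the bottle this morning.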